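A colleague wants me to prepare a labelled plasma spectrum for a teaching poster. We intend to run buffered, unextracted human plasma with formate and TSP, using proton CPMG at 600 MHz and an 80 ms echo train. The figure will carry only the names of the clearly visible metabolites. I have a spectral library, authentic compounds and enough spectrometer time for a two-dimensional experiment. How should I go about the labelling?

The usual approach is to match peaks to a library by position and splitting, and its weak spot in plasma appears when the fitted areas are also read as concentrations. Protein broadens and weakens metabolite peaks, so amounts commonly come out as much as 30% low, and sometimes at half the total. If I needed totals at these settings, I'd multiply each resolved peak's concentration by (0.567 × excess width + 0.9984), where the excess is the half-height width in Hz left after removing the protein-free width and a formate-based shim term.

But this poster carries only names, and only for signals that are plain to see. An alanine doublet that has lost some area is still an alanine doublet. No multiplier would change a label, so my ordinary routine applies.

1. I'll phase the spectrum, flatten the baseline and check that formate is narrow and symmetrical, since poor shimming would blur the splittings I need.

2. I'll set the chemical shift scale on the glucose anomeric doublet near 5.23 ppm and confirm that formate falls near 8.45 ppm.

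3. I'll match the prominent signals to library entries at the same pH, starting with easy candidates such as the lactate doublet near 1.33 ppm and the alanine doublet near 1.48 ppm.

4. For each candidate, I'll check the coupling pattern and look for its other resonances wherever the spectrum is clear enough.

5. I'll settle doubtful assignments with a TOCSY spectrum, or by spiking an aliquot with the authentic compound and seeing whether the same peak grows.

6. I'll mark formate and TSP as additives and leave anything still ambiguous unlabelled. The caption will describe the labels as the clearly visible metabolites, so nobody takes them for a full inventory.

That covers everything my colleague needs. I'll assign the spectrum as acquired and apply no correction.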